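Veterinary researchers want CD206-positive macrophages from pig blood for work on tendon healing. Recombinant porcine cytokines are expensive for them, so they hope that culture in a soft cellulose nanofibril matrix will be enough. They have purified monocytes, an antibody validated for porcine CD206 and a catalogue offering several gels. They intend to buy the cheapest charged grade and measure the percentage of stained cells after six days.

Make phosphorylated fibrils the lead candidate, at about 0.5% solids, before considering price.

**1. Why is any charged grade not good enough?**

Human monocytes respond differently to different anionic groups, even at comparable stiffness and substitution. Phosphate can make most of them CD206-positive, carboxylate about half as many, and sulfate scarcely more than plain cellulose. A poor choice could wrongly suggest that pig cells cannot do without cytokines.

**2. How do the researchers keep the matrix near its working concentration?**

They add everything in concentrated form. For example, they stir 50 µL of 10× PBS into 950 µL of autoclaved gel, followed by 50 µL of concentrated monocytes. They then dispense 40–50 µL per well of a 96-well plate and overlay medium to 200 µL.

**3. Can they assume that pig cells will respond like human cells?**

They cannot, because the evidence is limited to a few human donors and one phosphorylated material. For each animal, they should run a small pilot including unstimulated cells, M-CSF/IL-4 cells and a carboxylated gel of matching storage modulus at 37°C. They should record viability, positive fraction and staining intensity on day six.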